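A rule worked out on one kind of case carries that case's proportions with it, and pulls our expectations toward them wherever we use it.

Consider gene delivery, where customary doses are meant to reach many cells. To model a few brain vessel malformations in newborn mice, you need only rare initiating events, and young vessels may be especially susceptible. A dose that sounds low by the customary standard produces dozens of lesions and shortens survival.

Or consider counting bacteria. On steel, swabbing gives nearly as many colonies as pressing growth gel onto the metal. Expect that on copper and you will greatly overestimate the swab's yield, probably because injured cells die during handling. The mechanisms differ, but both yardsticks were set somewhere else.

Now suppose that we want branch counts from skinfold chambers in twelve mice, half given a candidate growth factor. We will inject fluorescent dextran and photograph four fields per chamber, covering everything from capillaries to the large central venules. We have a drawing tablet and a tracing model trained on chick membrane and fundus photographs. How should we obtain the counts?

The training photographs are our steel, and the chamber is our copper. A model accustomed to certain widths may explain a broad venule as many smaller vessels, so we would report branches that don't exist. Unlike a dose, this error can't simply be scaled down, because it may vary with each field's vessels.

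Unfamiliar width is only the suggested explanation, but the failure is known. In chamber images, this tool can trace one thick vessel as a network and count single junctions repeatedly. False links add little length, so counts can reach about ten times a person's while length agrees and the overlay looks fine.

Decide whether capillaries count, then have one rater mark pilot regions from both groups before seeing any overlay. Inspect the widest vessels first, looking for one centerline and one marker per fork. If false junctions are common or differ between groups, use the tablet, allowing roughly twelve minutes per image.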